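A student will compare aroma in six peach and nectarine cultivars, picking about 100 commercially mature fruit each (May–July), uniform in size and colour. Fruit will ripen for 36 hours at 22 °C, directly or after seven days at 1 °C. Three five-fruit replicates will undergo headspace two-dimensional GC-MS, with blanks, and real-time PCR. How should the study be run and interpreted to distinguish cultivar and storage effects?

Your headspace signal reflects volatiles released from the prepared tissue, so it responds to ripeness and handling as well as cultivar. If there were no real cultivar effect, riper fruit would still tend to give more lactones and esters and fewer green C6 aldehydes. That makes selection by appearance worth considering, particularly where red blush hides the ground colour.

To mislead you, though, maturity would have to differ systematically between groups by enough to rival the effects of interest. Ground colour and size are normal commercial harvest criteria, and random allocation from one picking spreads the remaining variation across both treatments, with five-fruit pools reducing it further. Small differences between cultivars could reflect ripeness, but it is unlikely to explain their broad aroma profiles. Your spare fruit allow firmness and soluble solids to be recorded at harvest and after ripening.

Cutting also generates C6 compounds, which blanks cannot reveal. With identical tissue, preparation time and incubation temperature, this is a shared feature of the assay and should not create a storage effect. Chilled fruit will warm within the first several hours, so they will be at room temperature well before sampling.

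The design is sound to run as planned. Randomize each cultivar's fruit between the treatments, sample after 36 hours at 22 °C, and freeze matched tissue from each pool for volatiles and RNA. Use an internal standard, mix cultivars and treatments across analytical batches, and choose PCR reference genes that are stable after chilling. Fit cultivar, storage and their interaction, with the pool as the replicate. The cultivar term describes each cultivar at its own commercial harvest that season, the storage term describes the effect of a cold week before ripening, including any altered ripening, and the interaction shows which cultivars respond differently. Treat matching transcript changes as support for a pathway's involvement, without claiming that they prove cause.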